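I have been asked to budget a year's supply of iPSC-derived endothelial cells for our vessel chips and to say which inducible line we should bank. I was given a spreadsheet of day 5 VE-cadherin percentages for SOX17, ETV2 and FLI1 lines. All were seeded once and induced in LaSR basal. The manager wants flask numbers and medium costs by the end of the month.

Normally I would pick the highest percentage and scale up from it, but that could lock us into the wrong line and too many flasks. SOX17 can score about tenfold higher after sparse replating, and ETV2 about threefold higher in plain DMEM/F12. This spreadsheet explores neither possibility.

I therefore need a pilot of all three lines in LaSR basal, mTeSR and plain DMEM/F12, each with and without a day 2 passage. For that passage I will use Accutase and seed about 18,000 cells/cm² on laminin-511 fragment, with 5 µM Y-27632 and doxycycline still present. Growth factors and maintenance medium stay fixed, and uninduced wells set the gates.

The budget needs cell numbers, so I will calculate:

Yield per starting cell = (positive fraction × cells harvested) ÷ (fraction of day 2 suspension replated × starting cells).

For undisturbed wells, the replated fraction is one. Our demand divided by this yield gives the starting cells required. I cannot simply assume the replating gain, which is known mainly from one SOX17 line. Banking waits for the pilot.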